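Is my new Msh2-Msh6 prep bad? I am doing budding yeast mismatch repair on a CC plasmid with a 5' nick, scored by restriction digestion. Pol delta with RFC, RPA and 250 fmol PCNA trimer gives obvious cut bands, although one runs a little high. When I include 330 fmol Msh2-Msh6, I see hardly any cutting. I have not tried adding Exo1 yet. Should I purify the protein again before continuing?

The usual move is to blame a contaminant and repurify, but that assumes good Msh2-Msh6 leaves the polymerase signal alone. Your high band fits a flap made by Pol delta strand displacement. Msh2-Msh6 blocks that reaction by interacting with PCNA, even when it cannot bind mispairs, and your 1.3-fold excess should remove nearly all of it. Raise PCNA above Msh2-Msh6 in one tube and check that the bands return. In another, keep your current amounts and add about 1 fmol Exo1. Expect recovery with normal-sized fragments, and measure it against your nearly empty lane.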